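Why might an effect vanish when its trigger has not changed? Young female fruit flies kept in cold, short days have little yolk at about three weeks. Later, yolk returns although the cold continues, probably because the arrest of their ovaries weakens with time.

Volunteers facing a social stress test for the second time may stop dwelling on it afterwards, possibly because it is familiar, even though their heart rate and reported stress still climb. In both examples, what a challenge does depends on how much of it came before.

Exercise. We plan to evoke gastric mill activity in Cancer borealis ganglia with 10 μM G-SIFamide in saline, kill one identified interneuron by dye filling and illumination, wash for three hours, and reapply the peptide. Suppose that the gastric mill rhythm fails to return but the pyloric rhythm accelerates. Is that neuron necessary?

Solution. The lesion coincides with a repeat stimulus, which may be less effective in its own right. The gastric mill rhythm can fade like the flies' arrest, while pyloric acceleration persists like the volunteers' racing hearts. A dispensable neuron would then be declared essential.

Indeed, one such dose suppresses gastric mill activation for hours without any lesion, and spares the pyloric response. Why is unknown. To test necessity, randomize ganglia to lesion or sham treatment before any peptide, then give each a single 15-minute application. Compare the groups for inferior cardiac neuron bursts lasting at least one second, accompanied by pyloric interruptions.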